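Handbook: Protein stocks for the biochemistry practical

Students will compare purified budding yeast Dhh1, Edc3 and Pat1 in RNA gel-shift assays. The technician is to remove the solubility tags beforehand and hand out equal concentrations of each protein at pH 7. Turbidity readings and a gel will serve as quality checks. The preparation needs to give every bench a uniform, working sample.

1. Inspect after cleavage, because all three proteins condense readily.
2. Titrate arginine beside NaCl and glycerol at matched pH. Dhh1 condensates yield to all three. Edc3 and Pat1 condensates dissolve in arginine but resist the other two, though dose coverage is limited.
3. Treat within about an hour, because day-old condensates need more arginine.
4. Spin, then check supernatants by gel and RNA binding against never-condensed protein with identical additives. Low turbidity doesn't prove recovery.
5. Use salt or glycerol wherever it restores active protein, and otherwise the lowest arginine concentration that does.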